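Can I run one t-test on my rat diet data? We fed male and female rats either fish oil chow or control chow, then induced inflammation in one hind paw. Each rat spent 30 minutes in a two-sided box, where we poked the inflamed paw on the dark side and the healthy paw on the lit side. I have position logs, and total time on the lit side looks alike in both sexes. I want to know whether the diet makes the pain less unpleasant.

**Best answer:** First find out whether the control rats of each sex learned to avoid the pokes. Matching totals cannot tell you, because a rat that gradually leaves the dark can log as much light time as one whose preference never changes.

Split each log into six five-minute bins, plot percent time in light for every rat, and subtract the first bin from the last. Then examine male and female controls separately. They should favor the dark overall but climb toward the light. Look at the mean shift, its confidence interval and how many rats rise.

If one sex does not climb, the diet had no measurable avoidance to reduce there. Show those data and call the result inconclusive, since averaging them in could halve a real effect. Where controls do climb, estimate the difference in shift between diets with a confidence interval, pooling only if both sexes pass and behave similarly. Check crossings and withdrawal thresholds too, as inactivity or reduced sensitivity could also lessen avoidance.

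One protocol can work in male mice yet fail in females. That evidence is thin and may not extend to rats, so let your own controls decide.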